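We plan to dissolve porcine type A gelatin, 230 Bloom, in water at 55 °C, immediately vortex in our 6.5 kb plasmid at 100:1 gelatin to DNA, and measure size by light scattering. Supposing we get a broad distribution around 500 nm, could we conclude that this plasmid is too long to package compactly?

Your dissolving conditions run straight on into assembly. Wherever heat alters a carrier's structure, a loose product may reflect the carrier's state at mixing and say little about its cargo.

Here the gelatin arrives hot, which by itself gives uneven particles over twice the size obtainable with cooler mixing. Loss of its helices above about 40 °C is a possible reason. You would therefore expect that result with a shorter plasmid too, and might trim your construct for nothing.

To test length, dissolve the gelatin at 55 °C but equilibrate both solutions at 37 °C first. Add 100 µg/mL plasmid to an equal volume of gelatin, vortex hard for one minute, and screen 20:1 to 100:1 alongside a shorter plasmid. Reserve further heating for the finished particles, which can be stabilized by cycling between 55 and 0 °C.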